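A quick look at a micrograph can put a protein in the wrong pit. Membrane pockets called caveolae often adjoin clathrin-coated pits, so a protein on a clathrin rim seems caveolar. It even beats a randomized control, since shuffling destroys the natural adjacency. Clathrin needs its own label.

Likewise, bacteriophage clinging to a mammalian cell are counted as internal once the cell is broken open. The outside population must be displaced, and the remainder measured on unbroken cells. Both assays merge two locations and report only the interesting one.

**Exercise**

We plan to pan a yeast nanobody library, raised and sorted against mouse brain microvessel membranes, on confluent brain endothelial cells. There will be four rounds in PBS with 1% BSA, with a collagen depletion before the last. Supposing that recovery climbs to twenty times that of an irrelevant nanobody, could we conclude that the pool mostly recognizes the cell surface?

**Solution**

No reading from a whole well says where in it the yeast attached, so binding beside the cells gets added to binding on them. Deposited extracellular matrix corresponds to the clathrin rim, and yeast anchored there to the external phage. The irrelevant nanobody, like the shuffled image, excludes only chance association.

The conclusion is therefore unsupported. Microvessel membranes can carry matrix, and the resulting library may hold more matrix binders than surface binders. One late pass over collagen would probably leave most of them.

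Unlike stray phage, these clones are regrown between rounds, so correcting the count is insufficient. Prepare decellularized matrix from the same endothelial cells. From round one onward, rock the yeast on it for two hours at 4°C, and transfer the unbound yeast, plus two washes, to live cells. Plate the bound yeast from both substrates and divide each count by the number applied. Claim surface enrichment only when cell recovery is well above matrix recovery as well as the control.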